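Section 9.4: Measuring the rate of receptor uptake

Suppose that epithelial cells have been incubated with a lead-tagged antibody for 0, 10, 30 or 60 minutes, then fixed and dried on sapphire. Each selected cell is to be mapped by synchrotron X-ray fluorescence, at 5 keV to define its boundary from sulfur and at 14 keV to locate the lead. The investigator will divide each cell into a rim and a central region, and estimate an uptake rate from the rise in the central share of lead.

The rate depends on both maps showing a cell of the same shape. To protect it, record the 14 keV lead map first and the 5 keV sulfur map last.

Even fixed, dried cells can shrink during a 5 keV scan. If sulfur is mapped first, surface antibody may move inward with the contracting edge and later be counted as central. This mimics uptake, even at time zero. Aligning on a substrate fiducial removes drift but leaves the deformation. Dose is a plausible cause, since in a thin specimen it scales as fluence × photon energy × mass energy-absorption coefficient, making it roughly tenfold higher at 5 keV than at 15 keV for equal fluence.

The evidence is qualitative and results differ between laboratories, so the procedure includes checks on your own material.

1. Photograph every cell before exposure, and use spare cells to set focus and dwell.
2. Map lead at the lowest energy that gives a good peak, for which 14 keV serves. Save full spectra, and complete the whole batch before any low-energy exposure.
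3. Map at 5 keV with the shortest dwell that gives a clear boundary, since shrinkage can still occur now.
4. Photograph again, compare dimensions, and look for distortion along the slow scan direction.
5. Fit the spectra, register on a fiducial, and compare the boundary with a native signal, such as zinc, in the first map. If they disagree by more than about a beam width, reduce the dose or use the boundary from the first map or initial photograph.
6. Correct for Pb Mα (2.35 keV) overlapping S Kα (2.31 keV) by subtracting a scaled Pb Lα map, calibrated on a sulfur-free standard. Where the maps do not align, outline with phosphorus instead.

Omit the second scan if the first already shows the boundary. Define the rim and fit the rate only after these checks.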